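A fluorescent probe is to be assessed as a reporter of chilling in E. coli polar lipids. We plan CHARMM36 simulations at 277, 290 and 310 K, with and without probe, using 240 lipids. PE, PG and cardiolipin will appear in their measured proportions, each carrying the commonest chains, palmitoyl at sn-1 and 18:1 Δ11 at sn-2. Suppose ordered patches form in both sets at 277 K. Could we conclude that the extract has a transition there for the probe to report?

The obvious concern is that the probe creates the patches, but they would also have formed in its absence.

Consider instead that a diverse mixture is being represented by its most abundant members. That selection can shift the average composition, and molecules that resemble one another tend to pack more neatly than an assortment does.

Here, palmitoyl at every sn-1 position makes half the chains saturated, against about 37% in the extract. The omitted minor chains, with their different lengths and kink positions, probably also help keep the real bilayer fluid. Both changes favour order, so we might credit the probe with detecting a transition that belongs only to the model. The conclusion would not follow.

A bilayer reduced to its dominant native chains can be too ordered, especially when cold. Restore the saturated fraction, even if one lipid must have no saturated chain, and replace 18:1 Δ11 with non-native oleoyl, 18:1 Δ9, whose more central kink can offset the lost variety. Start with 72% POPE, 23% PG bearing two cyclopropanated cy17:0 cis-9,10 chains, and 5% cardiolipin bearing one cy17:0, two palmitoyl and one oleoyl chain.

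Results differ between laboratories, so test this mixture against a full-composition simulation at several temperatures, with microsecond replicates at 277 K. Compare the values and slopes of area per lipid, thickness and trans dihedral fraction, and interpret the patches only if the full composition forms them too.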